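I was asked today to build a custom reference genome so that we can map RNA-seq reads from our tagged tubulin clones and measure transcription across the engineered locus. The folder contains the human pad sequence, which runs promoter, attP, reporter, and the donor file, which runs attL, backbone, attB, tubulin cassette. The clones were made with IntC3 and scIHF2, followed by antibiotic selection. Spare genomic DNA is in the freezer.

My counts will depend on where I break the plasmid sequence. Habit says attB, but with both sites present IntC3 usually uses attL and keeps the backbone, so that reference would misrepresent what lies behind the promoter. I'll draft it as promoter, attP, backbone, attB, tubulin cassette, attL, reporter. Support for this default is slim, so before aligning I'll request sequenced promoter–backbone and cassette–reporter amplicons from each clone, plus PCRs for entry through attB and for a backbone-free insert. Each clone then gets the reference its junctions support.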